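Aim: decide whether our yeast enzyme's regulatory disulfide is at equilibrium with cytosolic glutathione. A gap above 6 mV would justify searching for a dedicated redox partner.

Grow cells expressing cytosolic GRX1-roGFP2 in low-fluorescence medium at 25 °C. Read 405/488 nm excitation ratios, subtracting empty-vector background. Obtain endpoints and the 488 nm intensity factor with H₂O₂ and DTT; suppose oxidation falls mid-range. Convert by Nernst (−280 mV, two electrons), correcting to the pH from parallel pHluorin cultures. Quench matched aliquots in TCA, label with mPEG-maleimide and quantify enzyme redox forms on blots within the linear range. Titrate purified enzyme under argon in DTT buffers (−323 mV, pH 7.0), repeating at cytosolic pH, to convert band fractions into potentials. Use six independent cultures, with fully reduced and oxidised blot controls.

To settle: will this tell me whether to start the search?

A 6 mV gap corresponds to roughly a 1.6-fold difference in the oxidised-to-reduced ratio for a two-electron couple at 25 °C, so small systematic errors matter here. Much of the measurement is well protected. Mid-range oxidation puts the probe where it is most sensitive, background subtraction and the 488 nm factor handle the main optical biases, and TCA limits thiol exchange during extraction. Your blot controls should expose incomplete labelling.

An error in pH could look serious, since these potentials shift by roughly 60 mV per unit. However, you measure pH and titrate the enzyme at that value, and a shared error largely cancels if both couples respond similarly. The fused glutaredoxin also makes it reasonable to treat the probe as reporting glutathione.

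The remaining weakness is that you subtract potentials with different calibrations. The enzyme's midpoint will be measured against DTT, assigned −323 mV, whereas the probe's −280 mV is an adopted consensus value. Nothing in the plan establishes that your probe would give −280 mV in those same buffers. Midpoints depend on the reference couple, its assigned potential and the conditions, and discrepancies of roughly 5 to 10 mV are plausible. Any such offset passes directly into your gap and is identical in all six cultures. It could create an apparent disequilibrium or conceal a real one. The H₂O₂ and DTT endpoints cannot detect it, because they establish the fluorescence range without locating the midpoint.

I am fairly confident that the plan risks giving the wrong decision at this threshold, although I cannot tell the actual offset. Make one change: titrate purified GRX1-roGFP2 alongside the enzyme in the same DTT buffers, at 25 °C and cytosolic pH, and use that measured midpoint. The assigned DTT potential then cancels from the difference. Start the search if the gap exceeds 6 mV after allowing for uncertainty in both titrations, treating it as evidence of disequilibrium that a partner might explain.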